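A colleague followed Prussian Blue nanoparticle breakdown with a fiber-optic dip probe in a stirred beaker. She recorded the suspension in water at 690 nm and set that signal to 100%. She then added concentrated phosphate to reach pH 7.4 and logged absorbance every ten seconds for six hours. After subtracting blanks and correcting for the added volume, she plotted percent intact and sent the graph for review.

The graph needs a different 100% point. Raising the pH to 7.4 moves the band to shorter wavelengths and lowers it by around 20% within seconds. Acid undoes this change, yet her calculation scores it as destroyed material. She should take the first fully mixed reading in phosphate as A₀ and replot 100 × Aₜ / A₀ using buffer-blanked values. If the trace keeps falling steeply after the step, she should extrapolate that portion back to the addition time for A₀. Provided the pH held steady, her existing log contains everything she needs.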